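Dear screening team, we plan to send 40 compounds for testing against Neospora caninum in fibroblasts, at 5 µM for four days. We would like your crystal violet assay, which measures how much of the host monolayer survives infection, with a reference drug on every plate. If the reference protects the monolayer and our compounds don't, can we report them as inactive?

Dear colleague, that assay registers activity only if a further outcome follows, which leaves room for unseen positives. Kidney toxicologists find that compounds can kill cells without raising a shed injury marker, even when their control raises it.

Your further outcome is monolayer rescue. A compound might reduce parasites without saving the fibroblasts, and be wrongly abandoned. For Neospora this is a suspicion to check. In its relative Theileria, a compound can lower load about as much as the standard drug buparvaquone while host growth stays unchanged for days.

Please report only "no monolayer protection; antiparasitic activity not determined". To settle it, let us stain parallel wells before lysis and count parasites per host cell against vehicle, starting with at least 50 cells per condition in three experiments.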